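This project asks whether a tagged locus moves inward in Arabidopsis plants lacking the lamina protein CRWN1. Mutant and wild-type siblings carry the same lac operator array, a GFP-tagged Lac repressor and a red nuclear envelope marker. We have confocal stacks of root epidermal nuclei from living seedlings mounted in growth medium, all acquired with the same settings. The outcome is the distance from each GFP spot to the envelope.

The usual approach is to measure the visible spots and compare genotypes, and its flaw is that nuclei without a spot drop out unnoticed. That matters in DNA FISH on formaldehyde-fixed nuclei, where fixation suitable for wild type can erase the signal in a lamina mutant. Such experiments need a formaldehyde series in both genotypes. Our seedlings were imaged alive, however, with no crosslinking or hybridization. That cause of signal loss is absent, so we will proceed with the standard analysis.

1. We will code the files so that the analyst does not know the genotype.
2. We will select nuclei in the envelope channel, taking them from the same root zone and excluding any that are cut off by the stack boundary or blurred by movement.
3. We will correct the offset between colour channels, segment each envelope in three dimensions, and record nuclear volume and shape.
4. We will locate GFP spots with one detection rule for all images and record how many nuclei could be scored.
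5. We will measure the shortest distance from each spot centre to the envelope, averaging within a nucleus if it has several spots.
6. Because a smaller nucleus places every point nearer its edge, we will simulate random positions inside each nucleus. The observed distance divided by the mean random distance will be the normalized distance.
7. We will average these values within each seedling and compare genotypes with seedlings as the replicates, reporting the difference and its 95% confidence interval alongside the raw distances.

A larger normalized distance in the mutant will be read as an inward shift of the tagged locus. The existing stacks can be analysed as they are, and no fixation pilot is needed.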